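**Count nasal neutrophil subsets separately after anti-Ly6G**

In female C57BL/6 mice with a first *Bordetella pertussis* infection, daily anti-Ly6G (1A8) plus a secondary antibody every second day keeps nasal Siglec-F+ neutrophils reduced across three weeks. Siglec-F− neutrophils also fall, but less consistently. A total count cannot show which subset fell, so you could dismiss a role for cells that were still there. Results differ between labs, so check the pattern in your own model.

The cause is unknown. The antibody might impair recruitment of Siglec-F+ cells, or it might remove both subsets equally while marrow refills only the Siglec-F− pool. Count the subsets separately either way. This needs only one extra stain, although it does not improve depletion. The staining below is workable, but has not been shown to outperform alternatives.

First, plan harvests on infection days 7, 14 and 21, including infected controls given isotype plus the same secondary antibody. To exclude circulating cells, inject 1.5 µg PE-conjugated anti-CD45 in 200 µl PBS intravenously 10 minutes before euthanasia. This matters most if you also sample lung, where only about half of Siglec-F− neutrophils are tissue-resident.

Next, stain surface markers, including Siglec-F, keeping it out of any dump channel. Fix, permeabilise and stain Ly6G intracellularly, because injected antibody masks the surface epitope. Gate CD11b+ Ly6G+ cells lacking the intravenous label, then split them by Siglec-F.

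Finally, report percentages and absolute counts for each subset, tissue and timepoint. Calculate each subset's percentage depletion as 100 × (1 − mean treated count / mean time-matched control count), with a confidence interval.

To check your model, set a depletion threshold for each subset beforehand and compare its interval with that threshold at every harvest. If both always exceed their thresholds, treat both as depleted. If one falls short, neither exclude its role nor credit the other alone. If both fall short, troubleshoot before interpreting outcomes. Report an interval spanning the threshold as inconclusive. This shows whether each subset is adequately depleted, but not why.

The pattern is not established beyond three weeks, or for allergy, other pathogens, other mouse strains, males or anti-Ly6G alone. In rechallenged mice, both nasal subsets are reduced on day 7, but whether that lasts is not established.

A total count is adequate when you are asking only whether overall numbers changed, or when your conclusions concern only a tissue with few Siglec-F+ neutrophils in both groups, such as spleen or marrow. Surface Ly6G staining is adequate when no anti-Ly6G was injected. If your conclusion depends on removing nasal neutrophils, count both subsets in the nose before drawing it.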